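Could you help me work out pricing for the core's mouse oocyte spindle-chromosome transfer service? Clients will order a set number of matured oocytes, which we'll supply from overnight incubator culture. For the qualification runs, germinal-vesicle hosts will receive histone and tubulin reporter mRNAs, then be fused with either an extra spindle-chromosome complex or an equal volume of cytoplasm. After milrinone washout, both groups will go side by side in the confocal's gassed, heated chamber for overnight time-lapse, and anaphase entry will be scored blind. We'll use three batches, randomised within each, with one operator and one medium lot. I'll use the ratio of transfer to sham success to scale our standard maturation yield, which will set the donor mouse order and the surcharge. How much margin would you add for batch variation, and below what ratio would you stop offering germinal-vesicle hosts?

The margin matters less than whether your ratio describes the oocytes you will sell. Randomisation within batches and blind scoring deal well with allocation and observer bias. One operator and one medium lot will understate routine variation, but a reserve can cover that.

The larger risk is carrying a ratio from the confocal over to the incubator. Side-by-side imaging cancels the effects of light, reporters and chamber conditions only if both groups suffer proportionally. An oocyte organising an extra spindle and chromosome set may be much closer to checkpoint arrest, so mild stress that shams tolerate could stall it. Gas and heating do not remove that possibility. I can't tell how large the effect would be, but it could make you overorder mice, overcharge or abandon a workable service.

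The estimate could also err in the other direction. Fusion damage shared with the sham disappears from the ratio, although your standard yield presumably includes no such loss, and anaphase entry does not guarantee a usable matured egg. More imaged batches would reveal neither bias.

Before setting prices, I would allocate about thirty additional transfer oocytes in each of the three batches to ordinary incubator culture, without reporters unless clients will receive them. Score them next morning by your release criteria, and base the mouse order on deliverable eggs per starting oocyte, counting spindle donors and manipulation losses. Add 25% provisionally, or enough to cover the worst batch if that is greater, since three batches give only a rough idea of variation. Stop offering germinal-vesicle hosts if incubator yield per host is consistently below about half your standard yield. That cutoff is a commercial judgement, marking where losses double the cost per egg, and a low confocal ratio alone should not trigger it.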